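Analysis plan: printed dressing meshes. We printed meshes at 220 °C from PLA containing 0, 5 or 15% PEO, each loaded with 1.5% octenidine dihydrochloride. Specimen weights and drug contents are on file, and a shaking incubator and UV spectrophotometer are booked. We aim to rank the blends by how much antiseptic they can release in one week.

Use 2 wt% Tween 20 as the starting medium, with its volume based on heated drug. Give some powder the meshes' full heat history, measure its solubility in that medium at 37 °C, and require volume ≥ 3 × drug load / heated-drug solubility.

Printing can leave octenidine active but sparingly water-soluble, so water could make all three blends look alike. Evidence for this is limited, so we will run water alongside. Much higher release in Tween will indicate a limit set by the medium, though it probably overstates wound delivery.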